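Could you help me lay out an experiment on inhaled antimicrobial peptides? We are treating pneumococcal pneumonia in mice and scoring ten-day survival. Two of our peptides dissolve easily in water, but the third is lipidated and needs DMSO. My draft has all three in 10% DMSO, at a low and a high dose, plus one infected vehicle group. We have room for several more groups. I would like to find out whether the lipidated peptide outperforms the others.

First, move the two soluble peptides into sterile water. DMSO may undercut a treatment much more at a high dose than at a low one, so your draft could flatter the lipidated peptide by handicapping its rivals. A group receiving only vehicle would never expose that.

Next, find the lowest DMSO percentage that holds the lipidated peptide's top dose in solution. Run two infected shams with the treatments, one for that mixture and one for water.

Spend your remaining groups on bridges, meaning the soluble peptides given in the DMSO mixture. Cover both high doses first, then the low doses if you can.

For each bridged peptide and dose, calculate (treated survival in DMSO − DMSO sham survival) − (treated survival in water − water sham survival), with a confidence interval. A clear departure from zero means that you can compare the lipidated peptide with the others only as a formulation. A wide interval around zero leaves the matter open.

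This concern rests on limited evidence with silver compounds, so let the bridges tell you whether peptides share it.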